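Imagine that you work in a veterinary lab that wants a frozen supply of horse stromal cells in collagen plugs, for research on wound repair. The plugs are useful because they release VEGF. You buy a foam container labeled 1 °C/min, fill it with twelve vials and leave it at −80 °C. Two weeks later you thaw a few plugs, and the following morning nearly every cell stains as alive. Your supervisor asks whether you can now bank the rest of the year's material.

A viability stain taken one day after thawing counts many injured cells as alive, because they can take several days to die. Meanwhile, they may divide little and secrete only a fraction of what you need. The label offers little reassurance either, since containers sold for the same rate can differ about threefold in cooling time.

So your most important job is to measure the cooling. Put a logging probe rated for −80 °C into a dummy vial holding your working volume of freezing medium. Fill the other eleven slots and seal the lid around the wire. Follow your real routine, including any time in the refrigerator, and record every one to five minutes until the temperature settles. Do that about four times.

Now plot the runs and divide temperature drop by elapsed time. Use a fixed interval, because the curve flattens near freezer temperature. From −10 to −40 °C, you want about half an hour. Be suspicious if you reach −80 °C within an hour. If cooling is too quick, add insulation or thermal mass, or switch containers, and measure again. Once the decline is gradual and repeatable, keep the load, starting temperature and shelf position constant. Your slowest run sets the minimum wait before transfer to liquid nitrogen.

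Then freeze some pilot plugs. Thaw them, allow a day of recovery, and examine them at 24 and 96 hours beside unfrozen plugs from the same batch. Measure dead fraction, cell number, spreading and VEGF. Measure the plugs too, and multiply density by volume, because a shrinking gel crowds cells together and imitates growth.

You can bank when viability holds, total cells rise and VEGF accumulates, even if it stays below the unfrozen level. The evidence tying late damage to cooling rate is narrow, so let the pilot tell you how your horse cells respond.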